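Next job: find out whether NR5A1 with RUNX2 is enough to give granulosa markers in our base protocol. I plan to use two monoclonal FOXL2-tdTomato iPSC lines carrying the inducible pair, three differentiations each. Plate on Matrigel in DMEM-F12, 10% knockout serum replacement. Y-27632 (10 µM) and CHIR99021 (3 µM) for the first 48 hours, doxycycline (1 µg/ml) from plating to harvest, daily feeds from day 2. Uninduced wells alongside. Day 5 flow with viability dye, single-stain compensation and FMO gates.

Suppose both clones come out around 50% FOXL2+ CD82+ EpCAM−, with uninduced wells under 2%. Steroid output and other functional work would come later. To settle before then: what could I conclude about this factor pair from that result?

The induced and uninduced wells share every treatment except doxycycline, so the first question is whether the drug does more than switch on the transgenes. It can inhibit mitochondrial translation and matrix metalloproteinases, and at 1 µg/ml it may modestly alter metabolism or survival. To explain this result, however, it would have to turn on a lineage-restricted gene, raise CD82 and remove EpCAM in half the cells within five days. That is implausible for a dose routinely used in inducible iPSC systems. Its weak fluorescence is mainly excited by ultraviolet or violet light and is a poor mimic of tdTomato.

The other ingredients are also active. CHIR99021 pushes cells towards mesoderm and can contribute to EpCAM loss, Y-27632 changes survival and adhesion, and Matrigel and serum replacement supply matrix signals, growth factors and lipids. The uninduced wells receive all of these and remain below 2%, so the background is insufficient by itself, although it may well be required for the factors to work.

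At harvest, dissociation can clip surface epitopes and make cells appear EpCAM-negative. It would not create reporter and CD82 positivity together, and the controls undergo the same handling. The viability dye, compensation and FMO gates address dead cells and spillover, leaving no likely artefact approaching a difference of 25-fold or more.

The result would support the conclusion that inducing NR5A1 with RUNX2 is sufficient, in this base protocol and in both clones, to give a FOXL2+ CD82+ EpCAM− granulosa-like marker profile in about half the live cells by day 5. It would not show that both factors are needed, that the state persists after doxycycline withdrawal, or that the cells function as granulosa cells. Those are separate questions, and the plan answers the present one as it stands.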